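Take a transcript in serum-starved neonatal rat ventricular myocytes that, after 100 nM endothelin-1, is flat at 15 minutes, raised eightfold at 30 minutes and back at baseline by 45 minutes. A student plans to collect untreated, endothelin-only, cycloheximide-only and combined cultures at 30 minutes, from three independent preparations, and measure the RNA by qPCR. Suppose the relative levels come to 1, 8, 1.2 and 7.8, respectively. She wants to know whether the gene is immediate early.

The test follows from the way an induced RNA accumulates.

1. The amount in a sample reflects everything made and degraded up to the harvest. An immediate early gene uses factors already present, so it rises even when translation is blocked. A second phase gene needs new protein, so the block reduces its rise.

2. Call the untreated level U, the stimulated level S and the combined level C. The normal induction is S − U, and the part lost to the drug is S − C. Percent inhibition is therefore 100 × (S − C) / (S − U).

3. This comparison misleads when the harvest comes well after the first rise, because a shortfall has then had time to close. In these myocytes, some transcripts are partly inhibited by cycloheximide at 1 h and show no clear difference at 2 h. Drug-triggered signaling may lift them later, or they may be immediate early transcripts that the drug delays.

4. Both explanations require an earlier period of induction during which the drug-treated cells lag behind. Here the transcript is flat at 15 minutes and back at baseline by 45, so the 30-minute harvest catches its first and only rise. A need for new protein or a drug-induced delay would appear in this very sample as a low value of C. The ordinary reading applies.

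5. The drug-only culture shows how much RNA cycloheximide produces unaided. A drug-only induction over twofold stronger than the endothelin induction would itself mark the gene as immediate early. At 1.2 against 8, the drug contributes little, and the classification rests on inhibition.

6. Substitution gives 100 × (8 − 7.8) / (8 − 1), or about 3%. That is well under the working cutoff of 20%.

The student should use the single 30-minute harvest as planned and, with these values, classify the gene as immediate early.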